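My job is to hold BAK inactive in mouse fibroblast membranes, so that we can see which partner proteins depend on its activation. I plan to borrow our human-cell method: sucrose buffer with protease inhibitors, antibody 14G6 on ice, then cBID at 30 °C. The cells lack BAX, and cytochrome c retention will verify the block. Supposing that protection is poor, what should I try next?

I would be changing the subject while keeping settings selected for its predecessor. A poor showing then mixes up inability with unsuitable conditions. I'm reminded of pituitary organoids, where the rich medium devised for adult cells suppresses newborn cells and hides their much greater capacity.

My hand-me-down is the cold incubation. The analogy can't tell me which way to adjust it, but 14G6 is known to bind mouse BAK more slowly, perhaps because a loop must move aside. Unbound BAK would be activated for good once cBID arrived, and I might abandon a serviceable blocker as human-specific.

So I'll move the binding step to 30 °C, with 0.1 mg/mL antibody for 30 minutes before any cBID goes in. I'll warm cBID-free controls too, with and without antibody, and look for binding on a native gel. If protection is partial, I'll lengthen the incubation until binding levels off, then raise the concentration, since waiting cannot improve equilibrium occupancy.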